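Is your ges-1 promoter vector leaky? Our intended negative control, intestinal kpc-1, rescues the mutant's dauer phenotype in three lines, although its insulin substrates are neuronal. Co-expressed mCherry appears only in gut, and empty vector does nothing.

Probably not, although gut-only mCherry can't exclude it. The ges-1 promoter is a well-established intestinal driver, but any promoter on a multicopy array can give trace expression elsewhere, and a protease may rescue at levels too low to see. Three lines and an inactive empty vector show that the effect comes from the insert, without showing where it acts.

My best bet is real activity from the intestine, which normally expresses kpc-1 and isn't a safe negative control. Intestinal KPC-1 can suppress dauer even when its known substrates are neuronal, possibly by meeting secreted precursors at the gut surface or after being shed. That mechanism is unproven, and convertase rescue can be cell-restricted for other phenotypes, so check it in your lines. Alternatively, extra KPC-1 could process the gut's own insulin-like peptides, bypassing the neuronal defect. Trace neuronal expression comes last.

The quickest test is to feed your existing lines RNAi against the transgene, since feeding RNAi works well in intestine and poorly in most neurons. Target mCherry if it shares a transcript with kpc-1, or kpc-1 itself if they are separate or SL2-linked. Start with the parents, and include empty RNAi vector, the mutant alone and a neuronal rescue line, because the feeding bacteria can shift dauer frequency. If the ges-1 lines lose rescue while the neuronal line keeps it, the activity is intestinal. Rescue that survives good gut knockdown suggests leak. To test for bypass, delete the neuronal insulins and see whether rescue persists.

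Then rebuild at 1 to 5 ng/µL, or preferably as a single-copy insertion, and confirm with a second intestinal promoter such as vha-6. Avoid co-injection markers with neuronal promoters, whose enhancers can act on neighbouring genes in the array. For negative controls, use array-negative siblings and kpc-1 with its catalytic serine changed to alanine, since any secretory tissue might rescue with active enzyme.

To establish where kpc-1 normally acts, delete the endogenous gene with tissue-specific Cre, keeping any sensitising mutation in the background. If neuronal deletion reproduces the phenotype and intestinal deletion doesn't, your neuronal model stands even though gut expression can rescue.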